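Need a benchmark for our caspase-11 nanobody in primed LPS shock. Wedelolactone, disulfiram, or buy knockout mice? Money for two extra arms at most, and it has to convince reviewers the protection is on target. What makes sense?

Buy the Casp11 knockouts and spend both arms on them. Wedelolactone inhibits IKK and reduces caspase-11 expression, while disulfiram acts on gasdermin D and other targets, so neither tells you whether your nanobody is specific.

Alongside wild types given active or control nanobody, I'd add these:

1. Knockouts given an irrelevant nanobody in the same format show how much protection complete loss of caspase-11 provides.
2. Knockouts given your nanobody test specificity, because any further benefit must come from something else.

The catch is the LPS dose. Even after priming, death at lower doses can require TLR4, so blocking TLR4 would look on target. Use a dose that primed Tlr4 knockouts also succumb to, roughly 25 mg/kg in PBS. That may shift with colony and lot, so check in a few if you can. Include readouts that still respond in Casp11 knockouts, such as plasma TNF, IL-6 and weight loss. An on-target nanobody should leave those unchanged in knockouts while reducing IL-1β, IL-18 and tissue gasdermin D cleavage in wild types.

Only about a quarter of Casp11 knockouts may survive that dose. Detecting that by final survival takes 25 to 30 per arm, so size a log-rank comparison from pilot survival times. Match substrain, age and sex, cohouse or share bedding for a few weeks, and make sure you aren't ordering the Casp1/Casp11 double knockout.

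Reviewers will also ask how the nanobody reaches the cytosol, so show in macrophages that it enters and blocks the response to transfected LPS while sparing the response to nigericin. If knockouts are unavailable, use a nonbinding mutant nanobody for specificity and disulfiram at 50 mg/kg i.p. as an efficacy benchmark.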